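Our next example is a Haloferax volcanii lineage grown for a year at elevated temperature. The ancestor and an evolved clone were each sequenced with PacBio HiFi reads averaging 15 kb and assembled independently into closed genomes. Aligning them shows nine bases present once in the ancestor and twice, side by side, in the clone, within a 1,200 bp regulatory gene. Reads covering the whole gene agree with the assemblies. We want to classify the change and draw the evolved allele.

A short read cannot reach across an insertion sequence, and a read from inside one can map to other copies in the genome. Many of these elements also duplicate a few bases of their target when they insert. That is probably why breseq, given short reads, can describe an entire insertion as nothing more than nine bases going from one copy to two. With that kind of table, from an organism with active elements, you would treat a duplication of target length as a probable insertion until clipped reads or flanking PCR revealed its structure.

Now look at what we were given. These reads are about fifteen kilobases long, and individual molecules run through the whole gene. They show the left flank, the first copy, the second copy and the right flank in succession. An element between the copies would be there in the reads and in the assembly. We have observed the structure directly, so we take the call at face value and need no PCR to search for hidden DNA.

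First, classify the event as a tandem duplication and enter it once among the small indels.

Second, work out the length. We began with 1,200 bases and gained nine, which gives 1,209.

Third, consider the reading frame. Nine is divisible by three, so everything downstream stays in frame. Translate across the new junction to see which residues are added and whether a stop codon has appeared. If none has, the protein is three amino acids longer.

Fourth, draw the ancestor with one small box at the site and the evolved gene with two touching boxes, and label the gain as nine base pairs.

Finally, describe it as an in-frame duplication of unknown effect. Whether it alters the regulator, or helps the cells tolerate heat, is a question for a functional experiment.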